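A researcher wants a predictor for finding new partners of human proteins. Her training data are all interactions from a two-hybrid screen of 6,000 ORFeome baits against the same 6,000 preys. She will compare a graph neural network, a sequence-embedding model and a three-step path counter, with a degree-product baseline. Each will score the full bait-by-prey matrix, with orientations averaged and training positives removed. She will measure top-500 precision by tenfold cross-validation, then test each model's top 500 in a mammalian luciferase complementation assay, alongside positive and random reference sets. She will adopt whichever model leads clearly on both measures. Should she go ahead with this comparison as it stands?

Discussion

Six thousand proteins give about eighteen million unordered pairs, of which a screen like this might recover ten thousand. Each fold therefore hides around a thousand positives, and random picks would almost never hit one. Precision will be modest, but tens of hits per list across ten folds can separate the models. Likewise, 500 assays give a standard error near two percentage points, enough to recognise a clear lead.

Sticky, highly connected proteins could inflate every model's performance, but the degree-product baseline shows how much popularity alone achieves. Two-hybrid artefacts could also be learned, but the mammalian assay and its reference sets provide a reasonably independent check. Neither calls for a redesign.

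The contents of the full matrix matter more. Because baits and preys are the same proteins, it includes 6,000 self-pairs, and averaging orientations leaves them intact. Removing training positives probably deletes only a few hundred. The remainder is a tiny share of the matrix, yet enough to fill a top 500 about ten times over. Self-pairs typically score positive at rates of several percent, around a hundred times the rate for other pairs. An embedding model or graph network can easily favour them, since every protein is maximally similar to itself. The path counter gets no equivalent boost, because a three-step return to the start requires a triangle or an existing self-loop.

Requiring agreement between the two measures would not protect her. Held-out homodimers count as cross-validation hits, and many proteins whose self-association was missed in yeast will really oligomerise in the luciferase assay. A model could thus lead on both while finding few new partners, and the random reference pairs would not expose it.

She should go ahead only after excluding self-pairs from every ranking and from the held-out positives, before choosing clones to test. I cannot be sure they would change the winner, but the risk is substantial and removing it takes one line of code.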